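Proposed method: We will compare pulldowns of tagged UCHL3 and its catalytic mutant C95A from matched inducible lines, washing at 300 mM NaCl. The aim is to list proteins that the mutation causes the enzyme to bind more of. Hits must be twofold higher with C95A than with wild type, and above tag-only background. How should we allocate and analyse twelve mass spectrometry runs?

Comments: Replication is only worth planning around a filter that admits what you want, and a one-directional rule loses any true cases that point the other way. In a substrate search, this one would drop Ku80, which binds wild type but not C95A, probably because free ubiquitin blocks the mutant.

That may well happen in these tubes too. But your question is about gained binding, and a protein lost from the mutant cannot belong in the answer. Extra ubiquitin would be a legitimate hit. Proceed with the rule as drafted.

1. Prepare four independent cultures each of wild type, C95A and tag alone.
2. Process one of each per batch, and randomise the run order.
3. Normalise the two baits for abundance, and report above-background proteins enriched twofold with C95A at a 5% false discovery rate.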